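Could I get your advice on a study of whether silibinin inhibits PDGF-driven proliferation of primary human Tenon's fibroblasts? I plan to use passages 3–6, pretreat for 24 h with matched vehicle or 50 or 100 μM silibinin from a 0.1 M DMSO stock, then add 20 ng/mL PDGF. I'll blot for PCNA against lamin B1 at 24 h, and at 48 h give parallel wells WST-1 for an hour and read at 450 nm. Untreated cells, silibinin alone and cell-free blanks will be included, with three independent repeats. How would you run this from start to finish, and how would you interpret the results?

Let's ask what separates treated wells from controls besides growth. DMSO reaches only 0.1% and is matched. Silibinin could contribute color or reduce WST-1 directly, but blanks containing each dose subtract that.

Could we simply be killing cells? These doses are plausibly tolerated by fibroblasts, and the silibinin-alone wells test this. Killing sufficient to erase the PDGF response should also lower their signal and cause visible rounding or detachment. PCNA relative to lamin B1 adds a check, because merely having fewer cells would lower both.

So we can run it as planned. We seed equally and sparsely, quiesce overnight in low serum, pretreat for 24 hours, and add PDGF with silibinin still present and 0.1% DMSO throughout the comparison groups. We blot equal protein at 24 hours, then inspect the parallel wells and read WST-1 at 48 hours within its linear range, comparing each PDGF group with its corresponding unstimulated group.

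We expect PDGF to raise both readouts. If silibinin blunts both rises dose-dependently while silibinin-alone cells stay healthy and near vehicle levels, we conclude that it inhibits PDGF-driven proliferation. Only a dose that clearly depresses that baseline needs a live/dead stain before interpretation.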